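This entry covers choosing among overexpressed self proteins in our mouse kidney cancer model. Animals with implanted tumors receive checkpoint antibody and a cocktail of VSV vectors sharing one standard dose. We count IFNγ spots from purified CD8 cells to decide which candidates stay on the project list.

A verdict on day 10 can label an immunogenic protein inactive.

1. Book the deciding harvest about 30 days after the final dose, because self-antigen responses can strengthen as antiviral ones fade.
2. Harvest irrelevant-vector mice alongside, matching dose and antibody, since both treatments affect counts.
3. Subtract unstimulated spots to remove background, and retain candidates exceeding those controls.
4. Repeat negatives singly at full dose, reading late, because sharing the dose can delay detection.
5. Extend sampling for borderline, rising responses, since the timing is thinly documented and the peak unknown.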